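A blood analyst would naturally assume that harder centrifugation gives cleaner plasma. For the lipid sphingosine 1-phosphate, moderate spinning removes most of the platelets that inflate readings. Long, hard spinning nudges readings up again, possibly because squeezed red cells leak the lipid. A preparation step can overshoot and spoil what it was improving.

**Exercise.**

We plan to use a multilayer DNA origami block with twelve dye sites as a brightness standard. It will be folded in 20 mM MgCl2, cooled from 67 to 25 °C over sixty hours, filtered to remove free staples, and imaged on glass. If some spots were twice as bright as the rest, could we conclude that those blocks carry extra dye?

**Solution.** This preparation also runs far towards one extreme, and treatment that outlasts its job leaves room for unwanted changes. Cooling corresponds to spinning, and folding to platelet removal. Afterwards, finished blocks probably stick together while warm. A pair would look like one doubly labelled block, so the conclusion is unsafe.

Longer annealing is no safeguard. Even complex origami can fold in 1–4 hours, within a narrow window that may lie above 60 °C, and further warmth appears mainly to add multimers. Locate that window by recording light scattering during cooling in 1 °C steps of 30 minutes. Then denature a fresh mixture for 15 minutes at 67 °C, hold at each step where scattering rose strongly until its plateau time, and chill quickly to 4 °C. Check for multimers on a gel before interpreting brightness.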